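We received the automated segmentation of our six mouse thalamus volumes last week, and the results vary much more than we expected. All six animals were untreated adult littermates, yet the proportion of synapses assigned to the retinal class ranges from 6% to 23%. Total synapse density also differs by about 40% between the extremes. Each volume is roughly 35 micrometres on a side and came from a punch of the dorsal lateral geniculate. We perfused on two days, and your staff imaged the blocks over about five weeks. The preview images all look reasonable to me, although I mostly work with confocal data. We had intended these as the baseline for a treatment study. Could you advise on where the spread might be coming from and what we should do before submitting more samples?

My best bet is sampling, with segmentation differences adding to it. Retinal boutons cluster around proximal dendrites and each makes several synapses, so a 35 µm cube contains fewer independent observations than its synapse count suggests. Your punches may also have caught different parts of the shell and core.

The density spread could partly reflect cell bodies, vessels and myelinated bundles. Mask these out and recalculate per volume of neuropil, checking the slice thickness used. Then divide each cube into eight. If a few retinal clusters dominate the result, you need more sites.

Next, have someone annotate about 200 synapses per animal, blind, in small random boxes, identifying putative retinal terminals by their pale mitochondria and round vesicles. Interneuron dendritic terminals can look similar, though not in every preparation, so check candidates and count any that also receive a synapse as nonretinal. If manual counts remove the spread, retrain the classifier on all six volumes. Also plot results against perfusion day and imaging date, since contrast changes can mislead a classifier while previews look fine.

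Hold further submissions until those checks are done. For the treatment study, take blocks from photographed vibratome sections at a fixed position, sample three or four sites per animal, and balance groups across processing batches. If the spread survives manual checking, image extra sites in the two extreme blocks, and use the remaining variation between animals to set group sizes.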